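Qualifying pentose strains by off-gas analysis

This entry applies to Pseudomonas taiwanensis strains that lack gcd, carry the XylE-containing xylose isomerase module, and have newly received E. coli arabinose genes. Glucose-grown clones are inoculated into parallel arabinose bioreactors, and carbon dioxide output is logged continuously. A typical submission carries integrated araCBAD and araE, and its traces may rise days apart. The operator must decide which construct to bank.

1. Record each vessel's onset time separately from its exponential rise, and confirm growth by OD. A steep but late trace may come from a mutant.
2. When onsets are long and scattered, look for a harmful or overactive gene before requesting more uptake or expression. Here araE can compromise arabinose growth even in single copy under its own promoter, and a healthy glucose preculture does not clear it.
3. Plate samples from each late vessel and retest colonies on arabinose, because one batch can be enough to enrich mutants.
4. Sequence the cassettes of prompt isolates from separate vessels. Stops or frameshifts that recur in one gene mark it for removal.
5. Integrate araCBAD alone, with its native promoter region, into the unevolved parent. Existing uptake can support good growth, and a fresh build excludes other selected mutations.
6. Run that strain beside the submission and the isolates, since results elsewhere are mixed. Bank it if its lag and rate match the isolates.
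7. Try graded, weak transporter expression only if the minimal cassette fails. Low sugar levels or other hosts may require it.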